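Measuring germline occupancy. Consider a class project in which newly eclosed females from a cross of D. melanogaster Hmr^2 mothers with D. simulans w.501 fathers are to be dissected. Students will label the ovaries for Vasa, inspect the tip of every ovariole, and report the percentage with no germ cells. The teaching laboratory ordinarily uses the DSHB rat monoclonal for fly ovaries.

Score these ovaries with an anti-Vasa antibody validated against both parental species. The usual monoclonal misses this hybrid's germ cells from the germarium through stage 3, so it exaggerates germ cell loss, while its staining of older chambers makes the preparation look sound. A cross-reactive rabbit polyclonal reveals the hidden cells. Confirm that it labels germaria of both melanogaster and simulans, then adjust the imaging on hybrid germaria. Most will truly lack germ cells, but the occupied minority will now be visible. Report the percentage obtained with this antibody.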